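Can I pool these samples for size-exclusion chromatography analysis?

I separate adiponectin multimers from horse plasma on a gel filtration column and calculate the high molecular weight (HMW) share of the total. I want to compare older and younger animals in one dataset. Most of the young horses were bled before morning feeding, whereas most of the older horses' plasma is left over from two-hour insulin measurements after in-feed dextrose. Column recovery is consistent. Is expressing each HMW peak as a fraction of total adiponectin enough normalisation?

No, because the dextrose meal changes the very fraction you are measuring. HMW adiponectin can be around 20–50% higher two hours later while total adiponectin remains much the same, so dividing by the total leaves the bias in place. That could make your older horses look richer in HMW adiponectin or conceal a real deficit. The size may differ by assay, but a column cannot undo a change in the plasma.

Sort the tubes by time since feeding, then ask for the pre-dextrose plasma from every tested horse. Measure both HMW and total in that sample. Where none remains, collect fresh blood on another day after at least three hours without hay or concentrates, using the same conditions for both ages. How long the rise lasts is unknown, so don't just wait until the afternoon.

To see the effect on your column, run same-day pairs and test the post-meal minus pre-meal differences with a Wilcoxon signed-rank test. Individual responses vary too much to turn that into a conversion factor. Without resting samples, report that age and sampling effects are inseparable.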